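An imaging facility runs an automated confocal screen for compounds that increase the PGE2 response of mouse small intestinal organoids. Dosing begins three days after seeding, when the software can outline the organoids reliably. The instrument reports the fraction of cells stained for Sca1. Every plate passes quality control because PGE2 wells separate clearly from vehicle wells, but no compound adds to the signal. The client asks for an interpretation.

**Why might enhancers have been missed?**

Spontaneous YAP activity wanes after about 72 hours, leaving little for a YAP-sustaining compound to act on.

**Why did quality control pass?**

PGE2 works both early and late, even when an enhancer no longer can.

**What should the facility do?**

It should add compounds on Day 1, refresh with or without PGE2 on Day 2, and image on Day 3, including age-matched controls and 500 µM melatonin. Only that reference enhancer is known to need early dosing, so hits warrant testing at both ages.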